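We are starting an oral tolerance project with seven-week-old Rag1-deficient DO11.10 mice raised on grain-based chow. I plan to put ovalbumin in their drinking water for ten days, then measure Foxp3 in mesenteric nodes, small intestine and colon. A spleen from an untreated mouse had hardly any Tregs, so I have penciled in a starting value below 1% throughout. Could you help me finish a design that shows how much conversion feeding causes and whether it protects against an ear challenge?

Replace that starting value with measurements, because in the gut it could be more than tenfold too low. Wild-type lamina propria typically has 10–30% Tregs among CD4+ T cells, and your strain can exceed that without ovalbumin, despite essentially none in the thymus and few in the spleen or nodes. Cross-reactive food or microbial antigen is the likely cause. The evidence is limited and other labs' results are mixed, so find out what your own colony does.

1. Sample untreated mice first, with wild-type mice for reference. Take thymus, spleen, mesenteric nodes, small intestinal epithelium, and lamina propria from both small intestine and colon. This step matters most, since even mesenteric nodes can miss the gut population.
2. Raise groups on chow and on purified casein diet, ideally from before weaning. Expect purified diet to lower the background without removing it. Give every ovalbumin group a plain-water control on the same diet.
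3. Verify any untreated gut population before calling it an artifact. It should stain with the clonotypic antibody KJ1-26, be absent from the thymus and be smaller on purified diet.
4. Report cells per tissue beside percentages, because a large share of a sparse population may be few cells.
5. Judge origin from the thymus itself. Background cells can look thymic by Helios, Neuropilin-1 and Treg-specific demethylation. CD101 marks most of them, but also about a quarter of wild-type Tregs, so it is only supportive.
6. Separate conversion from expansion. Use a Foxp3-driven diphtheria toxin receptor to deplete existing Tregs, and confirm depletion in the gut before feeding. Alternatively, transfer sorted naive Foxp3-negative cells into congenically marked hosts.
7. Challenge fed and unfed mice with ovalbumin and compare ear swelling. Background Tregs should not be assumed to protect, whereas feeding can produce more numerous, more activated Tregs that do.

Credit feeding only with the increase over the matching tissue and diet control.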